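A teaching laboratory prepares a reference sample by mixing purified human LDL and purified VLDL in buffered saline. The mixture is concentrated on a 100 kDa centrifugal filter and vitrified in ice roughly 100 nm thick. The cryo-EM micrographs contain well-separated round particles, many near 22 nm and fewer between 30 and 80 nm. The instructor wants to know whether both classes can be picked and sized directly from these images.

Start from how the image forms. A particle with footprint A shares a column of volume A × t with everything else in ice of thickness t. If free protein has number concentration c, the number of overlapping molecules is N ≈ c × A × t.

For 22 nm LDL, A is about 380 nm². Albumin in undiluted plasma has c near 0.00036 per nm³, so 100 nm of ice gives N ≈ 14. Washing plasma on a 100 kDa filter leaves some albumin, plus immunoglobulins and fibrinogen. Such grids consequently show VLDL and occasional small vesicles but only putative LDL, and clearing them with a 35 nm size exclusion column also depletes LDL.

This sample, however, was assembled from purified lipoproteins in saline. Here c is essentially zero, and concentrating the mixture leaves N negligible. Nothing masks the smaller class.

Proceed as usual. Select thin vitreous ice, pick both classes, fit their outlines, and convert to diameters using the calibrated pixel size. Check a subset manually and report both distributions, with no further purification.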